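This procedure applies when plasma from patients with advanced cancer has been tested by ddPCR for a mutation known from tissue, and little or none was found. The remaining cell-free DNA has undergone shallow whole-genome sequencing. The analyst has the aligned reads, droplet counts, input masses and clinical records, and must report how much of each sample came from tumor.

1. Do not derive an upper bound from ddPCR sensitivity. One mutation can go undetected while tumor signal elsewhere is substantial.
2. Establish the pipeline's floor before interpreting anything. Run ichorCNA on healthy donors withheld from the reference panel and on independently established low-burden patient samples, because donors alone can look deceptively clean. Some datasets level off around 5%, even at 6× with low-purity initialization, whereas many go below 3%. The reason is untested.
3. Correlate ichorCNA with ddPCR within each quartile of positive allele fractions, since high values conceal poor agreement among low ones. Where estimates stop falling with allele fraction, record "unquantifiable."
4. Flag negatives well above the floor as possible ddPCR misses. Seek matching copy number changes in tissue and neighboring draws, and review the clinical course. Another algorithm using the same reads is not independent confirmation.
5. Compute exp(−300 × nanograms assayed × expected allele fraction), the chance of sampling no mutant molecules. A tiny value excludes low input as the explanation.
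6. Never report zero as tumor-free, because such samples often contain detectable variants.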